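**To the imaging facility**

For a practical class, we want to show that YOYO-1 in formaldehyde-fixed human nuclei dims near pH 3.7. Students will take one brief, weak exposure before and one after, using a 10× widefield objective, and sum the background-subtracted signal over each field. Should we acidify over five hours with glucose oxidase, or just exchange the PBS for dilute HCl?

**Reply**

Bleaching would ordinarily be the worry, but two weak exposures will cause very little.

A rapid change of medium can reshape a specimen despite fixation, which matters whenever the answer depends on geometry. With sudden acidification, nuclei lose roughly 40% of their volume in ten minutes, for reasons still unknown. Anyone measuring chromatin distances should therefore take the slow route.

Your nuclei will probably shrink too, but you are adding up light from the whole field. A smaller nucleus remains inside that field, and drawing its dye into fewer pixels doesn't itself lower the sum. You need neither dimensions nor single-molecule localizations. Use the direct exchange: take the first picture, replace the PBS with HCl solution at pH 3.7, wait a few minutes, and take the second with identical settings.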